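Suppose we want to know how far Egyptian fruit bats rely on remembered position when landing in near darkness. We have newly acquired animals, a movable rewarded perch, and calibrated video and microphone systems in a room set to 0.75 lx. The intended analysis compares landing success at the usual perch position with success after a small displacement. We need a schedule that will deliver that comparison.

The usual first move is to run every session at 0.75 lx so that training matches testing. To see why this can fail, consider how a landing comes about.

Let L be the probability that a bat has learned the location, p its success rate if it has, and q its success rate otherwise. In a simple model, expected success is

S = Lp + (1 − L)q.

Displacing the perch changes p to p′ but should barely affect a bat with no memory of it. The expected drop is therefore

D = L(p − p′).

If L is near zero, so is D, however heavily trained bats depend on memory. Test lighting governs p and p′, while training lighting governs L. In this species, dim light can support a p of about 0.8 yet leave L low, probably because layouts are learned by eye. We must therefore raise L first and confirm p afterward.

1. Secure the perch, mark its exact place, and illuminate the room at about 28 lx. Spread inaccessible food as an odor control and let the bats find the reward freely.
2. Run lit trials from changing release sites, giving three minutes of rest after landings, until each bat reaches 80% on two consecutive days.
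3. Preserve the layout, reduce to 0.75 lx, and reestablish that criterion. Include landings after repeated approaches, keeping a separate count of direct ones. Gradual dimming is an untested option for bats that stall.
4. For bats that pass, displace the perch 15 cm on at most one mid-session trial per day. Estimate D and look for flights or clicks aimed at the former position.

The visual explanation is unproven and the evidence slim, so inspect individual learning curves. The result describes memory acquired in light, and some vision may remain at 0.75 lx.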